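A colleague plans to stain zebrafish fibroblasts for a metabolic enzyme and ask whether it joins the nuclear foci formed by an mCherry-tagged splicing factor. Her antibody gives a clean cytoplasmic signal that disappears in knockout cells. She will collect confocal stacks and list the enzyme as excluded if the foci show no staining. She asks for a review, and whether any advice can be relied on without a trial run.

You can rely on the reporting rule now: cytoplasmic staining cannot establish exclusion. One p32 antibody stains an overexpressed fusion elsewhere yet misses its nuclear puncta. Whether yours does likewise needs a trial.

Co-express the splicing factor with a nuclear GFP fusion of the enzyme that retains the epitopes. Use your antibody and protocol with a far-red secondary. Confirm diffuse fusion staining, then inspect foci containing GFP. Anti-mCherry staining cannot substitute. If your antibody tracks GFP there, report blank endogenous staining as "no detectable enrichment". Otherwise, report recruitment as undetermined.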